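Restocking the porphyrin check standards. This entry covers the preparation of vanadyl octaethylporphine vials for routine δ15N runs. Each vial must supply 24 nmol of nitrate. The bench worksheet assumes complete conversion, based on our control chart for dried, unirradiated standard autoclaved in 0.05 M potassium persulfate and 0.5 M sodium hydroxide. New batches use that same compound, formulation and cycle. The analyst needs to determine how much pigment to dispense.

The usual approach is to size aliquots from an existing yield, which can mislead when the figure comes from a different reagent. In particular, a low yield from weakly basic persulfate badly underestimates what a strongly alkaline mixture delivers. Here the chart and the new batch share one formulation, so use the worksheet as written.

1. Dispense 6 nmol of pigment into each vial. Four nitrogen atoms per molecule make this equivalent to the required 24 nmol.

2. Use combusted vials and evaporate the solvent fully. This limits stray nitrogen and keeps leftover solvent out of the digest.

3. Add 1 mL of the regular reagent, close tightly, and run the regular autoclave cycle. Keeping these conditions unchanged is what makes the charted yield applicable.

4. Process blanks alongside the standards, because both solvent and reagent can contribute nitrogen.

5. Measure nitrate, subtract the blank, and divide by 24 nmol. Enter this recovery on the chart so that any drift is visible, and release the batch if it lies within the normal limits.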